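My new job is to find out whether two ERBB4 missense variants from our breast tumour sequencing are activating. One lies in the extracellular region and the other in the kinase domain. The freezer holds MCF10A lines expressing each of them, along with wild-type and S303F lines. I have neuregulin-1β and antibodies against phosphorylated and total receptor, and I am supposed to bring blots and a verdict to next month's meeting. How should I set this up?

The choice that matters most is what the cells experience before I harvest them. It is tempting to remove serum overnight and stimulate for 10 minutes, but even S303F is indistinguishable from wild type that way in MCF10A cells. If my two variants matched as well, all I could tell the meeting would be "undetermined". The difference emerges after prolonged EGF withdrawal, so I will book the incubator space now.

I will start by thawing early stocks of all four lines at the same passage. An old flask would make a poor reference, because wild-type ERBB4 expression fades over ten or more weeks in EGF medium and S303F expression does not.

Each line then gets eight days in EGF-free medium containing 10% serum. Half the dishes receive 50 ng/mL neuregulin-1β, and half receive none. I must label the bottles clearly so that nobody feeds these cells our normal medium.

On the same schedule I will set up 96-well plates at 2,000 cells per well, reading viability at day 0 and day 8. The later reading divided by the earlier one, normalised to wild type, gives me growth in each medium.

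On day 8 I will lyse the dishes and probe for phospho-ERBB4, total ERBB4 and actin. Phospho over actin tells me whether the cells contain more phosphorylated receptor. Phospho over total, set against wild type in the same condition, helps me interpret that. A raised ratio argues for more activation per receptor, and an unchanged ratio with stronger bands suggests that there is simply more receptor.

I will read the S303F lanes first. If they fail to exceed wild type, a negative tells me nothing and I will rerun the experiment. If they do exceed it, I will present any variant increase with its ratio and growth, and describe any remaining match as "not detected in this model".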